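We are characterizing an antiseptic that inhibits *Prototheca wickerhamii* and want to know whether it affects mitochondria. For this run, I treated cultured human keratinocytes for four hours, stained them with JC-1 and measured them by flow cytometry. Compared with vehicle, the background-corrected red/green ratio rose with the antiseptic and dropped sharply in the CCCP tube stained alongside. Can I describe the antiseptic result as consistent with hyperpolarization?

Yes. That reading becomes unsafe when a depolarizing control fails to lower the ratio, as can happen when the stained cells are *P. wickerhamii*. You stained human keratinocytes, and CCCP lowered their ratio as expected, so the conventional interpretation applies. The antiseptic's activity against the alga does not change that. Divide the treated red/green ratio by the vehicle ratio for each replicate, report the fold increase with its variability, and show the CCCP result beside it. Your proposed wording fits these data.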